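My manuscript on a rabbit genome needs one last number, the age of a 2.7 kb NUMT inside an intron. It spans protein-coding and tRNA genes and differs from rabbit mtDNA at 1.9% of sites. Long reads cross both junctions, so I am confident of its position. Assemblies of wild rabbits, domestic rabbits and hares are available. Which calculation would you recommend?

The usual calculation divides divergence by a substitution rate, but it assumes that the assembled bases belong to the nuclear copy. Mitochondrial reads can apparently overwrite them while the junctions stay correct. If your true divergence were near 10%, you would underestimate the age about fivefold.

First, pull out the same intron from the independent rabbit assemblies and measure every insert against one doubled mitogenome. Do they also differ by about 2%? If so, your sequence is corroborated. If they differ by several points more, or none carries the insert, make a fresh consensus from your raw reads anchored in the flanks. The cause of such discrepancies is not firmly established, but those reads will show which bases are yours.

With a confirmed young sequence, reconstruct the ancestral mitogenome of the clade and calculate (1 − f) × T. T is that ancestor's age, and f is the proportion of subsequently changed sites where your NUMT matches modern rabbit mtDNA. Quote a range, checked against a mitochondrial tree and whether hares have the insertion or cleanly joined flanks.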